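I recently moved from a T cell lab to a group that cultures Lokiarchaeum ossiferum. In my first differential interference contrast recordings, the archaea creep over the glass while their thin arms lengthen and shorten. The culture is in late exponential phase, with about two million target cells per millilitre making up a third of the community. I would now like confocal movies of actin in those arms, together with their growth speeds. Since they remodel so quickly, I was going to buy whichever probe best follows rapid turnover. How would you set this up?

Picking the probe best suited to fast turnover is sensible for T cells, but that advantage does not transfer reliably to archaea. It would lead you to FastAct_X, which, like SiR-actin, hardly stains your species. The original SPY650-FastAct does label the bodies and moving arms, so get that version.

Your culture is ready to use. Mix in the stock at 1:1,000, seal it anaerobically in an uncoated glass chamber, and leave it for three hours or longer. Keep the stage anoxic and near 22 °C. Acquire every 10–30 seconds with the lowest 640 nm laser power that reveals the arms.

Continue your differential interference contrast recordings on dye-free cells from the same bottle, because staining slows arm growth roughly twofold. That factor is uncertain, so measure both conditions. After aligning on cell bodies, read length change over time from kymographs, and report the dye-free rate plus the stained-to-unstained ratio.

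For specificity, look for dark bacterial partners, dark unstained cells, and partial signal loss with 100–250 ng/ml swinholide A.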